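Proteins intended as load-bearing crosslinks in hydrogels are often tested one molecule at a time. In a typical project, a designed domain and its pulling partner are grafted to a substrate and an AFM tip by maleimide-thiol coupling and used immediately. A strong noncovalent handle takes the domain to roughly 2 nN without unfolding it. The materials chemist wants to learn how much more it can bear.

The natural first move is to install a covalent handle. On these anchors, however, that change can shrink the accessible force range. The maleimide-thiol product begins as a relatively weak closed ring and becomes stronger when hydrolysis opens it, a reaction that stretching assists. A handle that releases allows anchors to mature over many cycles. A permanent one breaks the tether during its first extension. Support for this explanation is indirect, so the loss should be measured for each system.

For the greatest reach, retain the noncovalent handle. Where covalent attachment is essential, the options are to replace maleimide, to hydrolyze the adducts under mildly alkaline conditions after grafting, or to preload below the breaking force. Address both tip and substrate, because the weaker end governs. Each option needs validation, and alkali may destabilize the protein.

Check the outcome against untreated anchors using the same construct, fingerprint-verified single tethers and equal loading rates. Judge by medians and upper percentiles. A crosslink that remains folded can be rated only to the load it actually experienced.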